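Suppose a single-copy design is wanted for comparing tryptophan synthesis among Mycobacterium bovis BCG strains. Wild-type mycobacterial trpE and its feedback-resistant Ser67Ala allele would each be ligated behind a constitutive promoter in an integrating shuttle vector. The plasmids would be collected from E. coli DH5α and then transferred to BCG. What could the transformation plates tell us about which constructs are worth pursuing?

A correct colony requires both a properly joined plasmid and a host that propagates it intact. Roughly,

correct clones = correct molecules × uptake probability × probability of intact propagation.

An empty plate cannot identify which factor was small. Matched wild-type and variant ligations, transformed into one batch of cells, approximately share the first two factors. Their ratio of correct clones therefore reflects propagation in that host.

With the hsp60 promoter of pMV262, Ser67Ala consistently fails in DH5α while wild-type trpE clones, yet electroporating the ligation directly into BCG succeeds. Whether your integrating vector behaves likewise is unsettled. If it does, trusting DH5α could cost you a usable construct.

So save most of each ligation, and transform small portions of wild-type, variant and vector-only reactions. The last measures background. Count colonies, screen orientation, and sequence promoter and insert, because a colony can carry a damaged plasmid.

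If intact variants appear, continue through E. coli. If the wild type fails too, troubleshoot the ligation and cells. If only the wild type succeeds, try the saved variant ligation in BCG by electroporation first.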